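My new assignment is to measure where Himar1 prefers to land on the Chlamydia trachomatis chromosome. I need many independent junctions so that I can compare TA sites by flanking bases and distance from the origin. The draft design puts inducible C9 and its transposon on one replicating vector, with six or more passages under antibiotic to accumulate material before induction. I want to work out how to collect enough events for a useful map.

First I should replace C9 with Himar1 E137K, leaving position 131 as glutamine. C9 is tempting when I want many events, but transformants of at least one strain of this species die out with such a vector after around four to six selected passages. Withholding inducer doesn't save them. E137K transformants grow on and deliver chromosomal insertions.

In E. coli, E137K has under half the activity of C9. I can't convert that into a Chlamydia yield, so a pilot will set my flask count.

I'll place the gene behind the tet promoter and riboswitch A, then follow inclusion counts in a few independent, uninduced lines against an empty-vector control. They will stay under backbone selection for the full schedule. Once they have kept up, I'll induce at 24 hours post-infection with 10 ng/ml anhydrotetracycline and 2 mM theophylline, and check that unique chromosomal junctions exceed those in an untreated culture.

Later growth would mix fitness effects into site preference, so I'll make the map from independently induced E137K cultures harvested early.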